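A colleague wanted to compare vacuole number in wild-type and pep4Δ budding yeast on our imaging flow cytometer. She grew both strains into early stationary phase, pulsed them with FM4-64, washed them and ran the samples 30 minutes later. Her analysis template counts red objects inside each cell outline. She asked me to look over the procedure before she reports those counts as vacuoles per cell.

Repeat the staining with a chase of about 3 hours for wild type, and establish the pep4Δ chase separately. Half an hour suits log phase, but dye reaches the vacuole much more slowly in early stationary cells. The mutant is slower again and often retains surface and punctate signal at 3 hours. The template could count those puncta as small vacuoles, however many events are collected.

Pulse with 2 µM dye for 5 minutes and chase at 30 °C, using each culture's cell-free spent medium throughout. Examine the mutant on a microscope at 3, 4 and 5 hours, and take the earliest time at which red rims reliably match the vacuoles in transmitted light. Stagger the pulses so that both strains enter the cytometer at one culture age, and add wild type at the longer chase.

The evidence for these timings is qualitative, and extra hours may not clean up the mutant. In that event, identify vacuoles independently of the dye and report what fraction of cells remained incompletely labelled.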